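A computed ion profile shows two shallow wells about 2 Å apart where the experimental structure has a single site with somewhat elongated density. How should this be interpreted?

The two are probably consistent. Wells 2 Å apart are too close for simultaneous occupancy, so they suggest one ion alternating between positions within a broad site, which would give elongated density.

- Convert the profile to a probability using exp(-W/kT), blur it to the experimental resolution, and compare its center and shape with an omit map.
- Check that the split survives independent repeats. If the barrier is below your uncertainty or about 0.6 kcal/mol, report one broad site.
- If resolution permits, refine two partial occupancies totaling at most one, using anomalous data where available.

Cryogenic cooling can shift the populations, so exact agreement is unnecessary. I'd question the ion parameters or neighboring site occupancy only if the blurred prediction clearly misses the density.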